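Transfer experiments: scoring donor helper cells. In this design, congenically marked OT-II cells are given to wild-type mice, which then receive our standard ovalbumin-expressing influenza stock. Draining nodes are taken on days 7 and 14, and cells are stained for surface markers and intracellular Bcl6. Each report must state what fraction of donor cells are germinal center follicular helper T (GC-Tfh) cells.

1. Count GC B cells and image GL7+ IgD-negative areas at each harvest. Donor cells can become PD-1^hi CXCR5^hi before any GC exists.
2. Apply identical CXCR5-negative, intermediate (PD-1+ CXCR5+) and high gates to CD44^hi donor cells on both days, so that shifting boundaries cannot mimic differentiation.
3. Record Bcl6 mean fluorescence intensity (MFI). This matters most, because early high-gate cells resemble intermediate cells, whereas those from mature GCs carry far more Bcl6. Percent positive conceals that difference.
4. Calculate (high MFI − naive MFI) / (intermediate MFI − naive MFI), using naive host CD4+ cells because they share the tube's staining conditions. Expect roughly 1 on day 7 and well above 1 on day 14. List raw values as well, since intermediate cells can change.
5. Score high-gate cells as GC-Tfh only when GCs are present and Bcl6 clearly exceeds the intermediate level. Otherwise you will inflate the early fraction.
6. Pilot both days first and measure the fold change. Findings elsewhere are mixed, and transferred cells may follow another schedule.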